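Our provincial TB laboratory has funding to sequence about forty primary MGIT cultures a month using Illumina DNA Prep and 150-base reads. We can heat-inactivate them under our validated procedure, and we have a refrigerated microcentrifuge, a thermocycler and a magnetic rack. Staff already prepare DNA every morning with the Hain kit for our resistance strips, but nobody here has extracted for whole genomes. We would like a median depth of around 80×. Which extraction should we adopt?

**Best answer:** Most people would start by learning CTAB, reasoning that the Hain kit, GenoLyse, is alkaline and leaves single strands that cannot be tagmented. That commits you to over eight hours per extraction, perhaps needlessly. Purified GenoLyse extracts can give mapping and depth comparable to CTAB. Enough usable DNA evidently survives or re-forms, although the mechanism is unknown. Pilot what you already have.

1. Wash the inactivated cells in saline and treat them with DNase before lysis to reduce foreign DNA.
2. Follow the GenoLyse instructions, but lengthen the 95°C incubation to ten minutes.
3. Centrifuge at 21,000 × g for ten minutes.
4. Transfer 190 µL of supernatant, and add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol.
5. Chill at −20°C for one hour, then centrifuge for ten minutes at 4°C.
6. Wash the pellet in 70% ethanol, dry it, and dissolve it in 20 µL of water.
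7. Purify with 20 µL of AMPure XP beads.
8. Screen by PCR for a mycobacterial target of about 600 bp, then make libraries. An occasional library may fail despite a band.
9. Decide on library concentration, fragment size, mapping and depth. Look for at least a few ng/µL and fragments of roughly 500–600 bp.

Expect around 100 ng of DNA or more, but do not discard an extract merely for a lower yield or a poor A260/230 ratio. Equally, a high yield does not approve a substitute reagent. Xpert sample buffer can give impressive readings and failed libraries, which is why the PCR is worth doing.

Mean depth cannot exceed reads × read length × mapped fraction ÷ 4.4 million. Four million reads at an assumed 80% mapping give a ceiling of 109×. Allowing for losses, plan on about 22× per million, so four million is a sensible start.

The supporting evidence is thin and does not establish failure rates or resistance-calling accuracy. Validate on individual cultures, including scanty ones, and do not assume it covers sputum, unpurified lysates, other library kits or long reads.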